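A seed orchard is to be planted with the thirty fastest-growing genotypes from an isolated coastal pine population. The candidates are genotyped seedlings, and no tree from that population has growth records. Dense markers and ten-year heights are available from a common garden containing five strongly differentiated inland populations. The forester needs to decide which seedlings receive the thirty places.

Height reflects many small allele effects, so write block-adjusted heights as y = μ + Xa + e, where X holds centered genotypes. Treating the effects a as independent draws with equal variance gives u = Xa a covariance Gσ², with G proportional to XX′.

Populations differ in allele frequencies, so their genetic means are already part of u. Those means carry evidence about alleles that also segregate on the coast. A fixed population factor absorbs that evidence, which plausibly explains why it usually weakens ranking in a new population. Fixed principal components instead exempt some directions of X from shrinkage. If inland trees barely vary along one, its noisy slope can severely distort coastal predictions.

It follows that the default is y = μ + u + e, with G spanning inland and coastal trees. Plant the thirty seedlings with the largest predicted u.

This argument is no guarantee, and practical results are mixed. Before planting, exclude each inland population in turn and compare the models' correlations with height within it, noting mean and worst losses. Accept added terms only for consistent improvement. Random folds cannot settle this, because they never make a population new.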